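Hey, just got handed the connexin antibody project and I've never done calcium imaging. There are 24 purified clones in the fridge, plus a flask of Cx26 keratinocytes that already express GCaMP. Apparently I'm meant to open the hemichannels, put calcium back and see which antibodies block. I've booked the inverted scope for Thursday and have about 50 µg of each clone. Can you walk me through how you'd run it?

I'd use Thursday to establish the controls, then screen once they separate clearly.

1. Seed a coated, imaging-bottom 96-well plate to reach confluence. Ask whether Cx26 needs inducing (usually 24 hours ahead), and keep the flask going.
2. Check the antibodies for azide and buffer-exchange if needed.
3. Prepare HEPES-buffered saline with glucose, pH 7.4, with 60 µM calcium and no magnesium or chelator, plus a batch containing 4 mM calcium. Don't go calcium-free, since too little can abolish the delayed wave that supplies most of your signal.
4. Include untreated, isotype and blocker wells (100 µM flufenamic acid or carbenoxolone, or ideally a known blocking antibody), plus cells lacking Cx26 if available.
5. Preincubate with antibody at 50 µg/mL in 50 µL for 30 minutes at 37°C.
6. Rinse twice with the 60 µM saline, then leave for 15 minutes at room temperature in 50 µL containing the same antibody. Triplicates use 15 µg per clone overall.
7. Using GFP settings at 10x or 20x, image every second. Record 30 seconds of baseline, gently add 50 µL of the 4 mM saline, and record for ten minutes. Untreated wells should spike, then give a broad wave peaking at two to three minutes.
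8. Finish with 5 µM ionomycin to confirm the cells can respond.

Stagger wells so that each gets the same opening time, and keep exposure fixed. Compare the area under the fluorescence change divided by baseline, then titrate hits and confirm them by dye uptake. If the controls overlap, vary the starting calcium (40 to 100 µM, as the best level may differ in your cells) and opening time before spending any clones.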